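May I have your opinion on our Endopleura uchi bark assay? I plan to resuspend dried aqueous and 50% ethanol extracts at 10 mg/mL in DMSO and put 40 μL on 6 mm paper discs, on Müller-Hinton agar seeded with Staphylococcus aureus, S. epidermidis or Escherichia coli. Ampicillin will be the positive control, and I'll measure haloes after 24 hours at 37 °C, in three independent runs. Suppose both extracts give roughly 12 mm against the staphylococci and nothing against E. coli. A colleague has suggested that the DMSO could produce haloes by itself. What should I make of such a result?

What catches my eye is the 40 μL, because a 6 mm disc comfortably holds only about half that. It's a generous dose of DMSO, so I can see why your colleague asks. Could it clear 12 mm, though?

DMSO is a weak inhibitor, and stopping staphylococci takes a sustained concentration of roughly 10% or more. A 12 mm circle of agar, 4 mm deep, holds about 0.45 mL, so even with all the solvent trapped there you would average only around 9%. And it won't be trapped. It is small and freely miscible with water, so within hours it will have spread well beyond that circle and fallen to a few percent, leaving most of the incubation for growth. That's why DMSO discs normally give no halo. The pattern points away from solvent too, since staphylococci generally tolerate it at least as well as E. coli, which gets the same dose and grows up to the disc.

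So I'd attribute the haloes to the extracts. A DMSO disc is the usual blank to report, and I'd expect it to show nothing. Load the discs in portions to keep the zones tidy.

Your result would mean that both extracts, at 400 μg per disc, contain diffusible material with modest activity against both staphylococci and none detectable against E. coli. That is quite reasonable for a bark rich in phenolics, many of which cross the Gram-negative outer membrane poorly.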